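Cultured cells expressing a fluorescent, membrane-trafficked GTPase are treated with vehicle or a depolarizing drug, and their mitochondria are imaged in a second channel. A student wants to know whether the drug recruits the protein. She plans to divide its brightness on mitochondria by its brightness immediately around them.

**Could recruitment lower her ratio?**

Yes. Puncta arriving next to mitochondria enlarge the denominator while adding little overlap.

**What should she examine first?**

She should plot both intensities across mitochondria under each treatment. Coincident peaks justify overlap, whereas offset peaks require measuring proximity throughout.

**How is proximity calculated?**

Threshold both channels and slide a window, sized beforehand on controls, across them. Count organelle pixels (m), protein pixels (p) and their union (u). Average min(m/p, p/m) × (m + p)/(2u) wherever both channels appear. Equal neighboring patches earn 0.5 despite zero overlap.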